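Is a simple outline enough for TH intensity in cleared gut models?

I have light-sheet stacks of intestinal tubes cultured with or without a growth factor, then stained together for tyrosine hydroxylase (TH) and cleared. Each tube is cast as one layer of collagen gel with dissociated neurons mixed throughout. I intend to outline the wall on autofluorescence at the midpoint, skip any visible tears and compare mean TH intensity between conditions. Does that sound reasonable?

Yes, that will do the job.

An outline like yours becomes unreliable with intestine dissected from an animal. There, the outer muscle can come away with the myenteric plexus while leaving a convincing surface behind. Bright nerve bundles arriving from the mesentery can also end up in the mask. You would then inspect a 3D reconstruction, keep only wall with both plexuses complete and remove those bundles.

Your tubes are cast as a single layer of gel. They have no outer muscle coat to shed and no mesenteric nerve supply. Any bright bundles grew from the neurons you seeded, so they belong in the measurement.

Go ahead and draw the same length of wall at each midpoint, with the conditions hidden and the lumen excluded. Apply that mask to the original TH channel, then divide summed intensity by mask volume. Keep imaging settings constant and compare independent cultures. Report the result as TH staining, and add fiber length if you want to say that more axon grew.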